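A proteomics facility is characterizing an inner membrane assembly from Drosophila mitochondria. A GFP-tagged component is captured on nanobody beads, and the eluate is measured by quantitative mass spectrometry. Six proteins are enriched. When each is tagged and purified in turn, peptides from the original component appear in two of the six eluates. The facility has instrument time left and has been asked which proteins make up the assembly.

Consider what produces each signal. Recovering a partner requires association, a reachable tag and survival through washing. Swapping baits can change the last two conditions without changing membership. It follows that an empty reverse purification cannot exclude a subunit.

Migration requires no capture, so it should be the primary evidence. Separate gently solubilized membranes on a native gel, slice the lane, and compare each protein's peptide profile with the bait's. Unrelated proteins can coincide, so require both a reproducibly shared peak and specific enrichment in at least one direction.

Every measurement also contains background. Process untagged material in parallel, especially for confirming blots, where a tag antibody alone can mimic a large complex.

Finally, a shared peak requires that the subunit withstand extraction, and detergent can dislodge one while sparing the rest. An absent peak therefore calls for progressively less detergent before any retagging, rejection or label of mere association.

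This reasoning assumes a gel-stable assembly, and practical results differ among groups. Verify that known components peak together in your samples.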